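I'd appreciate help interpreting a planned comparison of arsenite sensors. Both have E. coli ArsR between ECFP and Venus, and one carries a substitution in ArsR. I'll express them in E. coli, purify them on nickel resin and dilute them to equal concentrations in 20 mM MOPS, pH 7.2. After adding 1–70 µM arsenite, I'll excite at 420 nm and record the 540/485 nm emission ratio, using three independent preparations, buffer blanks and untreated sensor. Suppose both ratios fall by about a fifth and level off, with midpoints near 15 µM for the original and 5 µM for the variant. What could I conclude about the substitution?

Arsenite binding to ArsR's cysteines changes the spacing or orientation of ECFP and Venus, so a falling ratio indicates reduced energy transfer. The midpoint reflects apparent affinity, while the plateau reflects the size of the response. Cysteine oxidation could differ between preparations, but it would mainly disable some sensors and shrink the response, so matching amplitudes across independent preparations make it an unlikely explanation.

You could conclude that the substitution raises apparent arsenite affinity about threefold in this buffer while preserving the maximum signal change. The variant is therefore better suited to low micromolar concentrations, and it will saturate sooner than the original.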